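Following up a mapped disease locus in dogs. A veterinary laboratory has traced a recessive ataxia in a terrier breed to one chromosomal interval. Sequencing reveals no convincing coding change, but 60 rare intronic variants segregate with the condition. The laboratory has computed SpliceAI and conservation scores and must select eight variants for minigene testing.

Neither score is a safe gatekeeper for branchpoint variants. Functional branchpoints may be poorly conserved, and their disruption can receive a SpliceAI score of zero, which no reduction in threshold will usefully capture. Such candidates are selected independently, by location.

Overlap with experimental and predicted branchpoint maps is preferred. BPHunter's human coordinates do not apply to dogs, so where no canine map exists, search for the branchpoint consensus 15–40 nucleotides upstream of each acceptor. Retain substitutions and deletions affecting the putative branchpoint or the two bases preceding it in the transcript. Complete motif deletions and changes at the branchpoint or −2 rank highest, especially when no alternative site is apparent.

A second search identifies variants that form an acceptor dinucleotide, even a weak one, between branchpoint and natural acceptor. Both groups receive constructs alongside the general predictions, with no final sorting by SpliceAI.

The consensus search is unvalidated, and the ranking rules derive from human variants. Check recovery of known examples, canine where available, and design constructs to reveal both exon skipping and intron retention.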